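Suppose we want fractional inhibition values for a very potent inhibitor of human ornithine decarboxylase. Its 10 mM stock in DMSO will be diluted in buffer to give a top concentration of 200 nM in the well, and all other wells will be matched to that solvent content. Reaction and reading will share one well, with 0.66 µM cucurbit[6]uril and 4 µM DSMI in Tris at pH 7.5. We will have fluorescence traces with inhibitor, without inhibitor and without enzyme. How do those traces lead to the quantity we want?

Begin with what the instrument sees. The dye is bright inside its host and dim once putrescine has displaced it.

1. Over an early interval in which the response is approximately linear, write F(t) = F0 − kP(t) + dt. Here F0 is the starting fluorescence, P is the product concentration, k is the fluorescence lost per unit of product, and d is background drift.

2. At a steady reaction rate v, P(t) = vt, so the slope of the trace is m = d − kv.

3. Without enzyme, the slope is simply d. The corrected rate of dimming is therefore r = d − m = kv.

4. If the compound itself leaves the reporter unchanged, which enzyme-free wells with and without putrescine will show, inhibited and uninhibited wells share the same k. Then r(inhibited) / r(uninhibited) = v(inhibited) / v(uninhibited).

5. Fractional inhibition follows as 1 − r(inhibited) / r(uninhibited).

6. Cancelling k is useful only if the signal change stands well above noise. This is where DMSO can defeat the calculation. It dims this host-dye complex, costing about half the signal near 0.05% and most of the window at 0.5%. Matching the vehicle makes the loss equal across wells, but leaves a ratio of two small, noisy numbers. The working limit for this reporter is 0.005% at detection.

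7. Work out the solvent level in the present design. Going from 10 mM to 200 nM is a 50,000-fold dilution, so the wells contain 100% / 50,000 = 0.002% DMSO. That is below the limit, and the reporter concentrations and buffer are ones to which the limit applies.

The condition in step 6 is thus met as far as solvent is concerned. A separate reaction followed by dilution would only cost material and continuous reading. Use the one-well assay with matched vehicle, and calculate inhibition from the corrected slopes as in step 5.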